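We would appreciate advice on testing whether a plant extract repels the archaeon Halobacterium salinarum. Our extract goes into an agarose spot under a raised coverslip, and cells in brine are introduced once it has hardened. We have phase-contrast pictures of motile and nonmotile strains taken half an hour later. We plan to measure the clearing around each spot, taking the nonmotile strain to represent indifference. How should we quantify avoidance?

Measure avoidance against your motile strain around a brine-only spot. Nonmotile cells can produce a clearing without avoiding anything. The likely cause is a still layer of cell-free liquid that remains around the gel during filling and that only swimming cells penetrate quickly. That clearing could pass for repulsion or, used as a baseline, conceal a real response.

Photograph both sides of roughly four spots per condition at the same delay. Starting from the visible agarose boundary, count in bands at most 10 µm wide and express density relative to the outer plateau. Divide the motile extract profile by the motile brine profile. Values below one suggest avoidance, provided the cells still swim. A swimming but non-sensing mutant exposed to extract would strengthen that conclusion.

This loading effect is known from E. coli in one chamber type, with no established width or tested mechanism. Around brine-only spots, look for an immediate gap with nonmotile cells and inert beads. Halobacterium swims slowly, so confirm that motile cells fill it before your imaging time. If they never enter, suspect a gel skirt or misplaced edge. If it widens, suspect flow.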